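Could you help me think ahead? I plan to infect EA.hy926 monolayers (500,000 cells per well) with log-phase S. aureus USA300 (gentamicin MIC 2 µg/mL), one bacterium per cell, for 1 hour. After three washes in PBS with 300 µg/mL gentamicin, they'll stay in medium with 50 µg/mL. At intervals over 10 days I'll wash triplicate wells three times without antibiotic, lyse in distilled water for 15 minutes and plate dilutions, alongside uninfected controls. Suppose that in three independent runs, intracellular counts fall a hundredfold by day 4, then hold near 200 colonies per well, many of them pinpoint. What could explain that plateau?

Our plates count anything that survives, is released by water and grows, so we should ask what we would see with no intracellular survivors. Could bacteria on cell surfaces or plastic supply 200 colonies? They would have to withstand 25 times the MIC for ten days. Biofilm or resistant variants can do that, but a low inoculum, one hour of attachment and immediate gentamicin give them little opportunity. Exposed bacteria should mostly keep dying or, if resistant, grow out. A similar plateau in three runs makes this an unlikely main source, and a brief lysostaphin treatment, washed out before lysis, would check it.

Could carried-over gentamicin stunt normal colonies? Three washes and dilution should leave far too little. However, gentamicin slowly enters cells over days, so it may contribute to the decline and favour small-colony variants.

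The likeliest explanation is therefore a small intracellular reservoir of slow-growing or non-dividing bacteria, left after the rest are killed or lyse their hosts and meet the antibiotic. The pinpoint colonies fit small-colony variants or delayed regrowth, which we can separate from stable mutants by restreaking without antibiotic. Flat counts alone cannot distinguish dormancy from balanced growth and death, and they describe persistence under continuous gentamicin.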